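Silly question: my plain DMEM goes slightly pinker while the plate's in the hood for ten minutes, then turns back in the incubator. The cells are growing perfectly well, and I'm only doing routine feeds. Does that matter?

No, that's normal and harmless for routine feeds. DMEM is buffered by bicarbonate, which needs the incubator's CO2 to hold its pH. In the hood, CO2 escapes, the pH rises a little and the phenol red turns pinker, then it all reverses in the incubator.

Carry on as you are. If you ever have a big stack of plates to feed, just take out a few at a time.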